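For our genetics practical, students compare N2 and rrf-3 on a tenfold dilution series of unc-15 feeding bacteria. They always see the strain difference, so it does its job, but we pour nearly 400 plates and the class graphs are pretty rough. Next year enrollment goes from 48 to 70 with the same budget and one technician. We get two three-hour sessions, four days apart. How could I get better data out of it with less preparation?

Give each pair one 12-well plate, with both strains at six doses, and pool the class data. That is about 45 plates including spares.

1. Replace tenfold steps, which miss most of the slope, with 100%, 50%, 25%, 10%, 3% and 0% unc-15 bacteria. Make each mixture once, in OD-matched empty-vector bacteria.
2. Dispense 2 ml NGM with 1 mM IPTG and 25 µg/ml carbenicillin per well. Seed 50 µl of fivefold concentrated bacteria two days before class.
3. In session one, students add about 20 synchronized L1s per well from shared tubes and practice scoring on demonstration plates. Incubate at 20°C, and keep rrf-3 stocks away from 25°C, where they become sterile.
4. In session two, both partners score coded wells, counting adults only. Use one rule, such as failure to move a body length within five seconds of a touch.
5. Collect affected and total counts in a shared spreadsheet. Each point will have about 700 worms, and students can plot their own data over the class curve.

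Have the technician rehearse once to check the dose range and that food lasts four days. If wells prove awkward, give each pair three doses per strain on 6 cm plates, which needs 210.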